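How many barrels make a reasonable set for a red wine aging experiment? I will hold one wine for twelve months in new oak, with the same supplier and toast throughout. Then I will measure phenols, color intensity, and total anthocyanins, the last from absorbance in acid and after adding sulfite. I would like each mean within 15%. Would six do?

Six will cover phenols and color intensity, whose between-barrel coefficients of variation (CVs) are near 3%. Anthocyanins calculated by your subtraction can reach 30–50%, even in matched barrels. For 95% confidence, solve n = (t × CV/15)², using Student's t with n − 1 degrees of freedom. A 40% CV requires about 30 barrels.

Before buying more, try HPLC or the pH-differential assay beside your current one on samples from individual year-old barrels. Their CVs can be just 3–10%, though support is limited and the reason unknown. Size the experiment from your results.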